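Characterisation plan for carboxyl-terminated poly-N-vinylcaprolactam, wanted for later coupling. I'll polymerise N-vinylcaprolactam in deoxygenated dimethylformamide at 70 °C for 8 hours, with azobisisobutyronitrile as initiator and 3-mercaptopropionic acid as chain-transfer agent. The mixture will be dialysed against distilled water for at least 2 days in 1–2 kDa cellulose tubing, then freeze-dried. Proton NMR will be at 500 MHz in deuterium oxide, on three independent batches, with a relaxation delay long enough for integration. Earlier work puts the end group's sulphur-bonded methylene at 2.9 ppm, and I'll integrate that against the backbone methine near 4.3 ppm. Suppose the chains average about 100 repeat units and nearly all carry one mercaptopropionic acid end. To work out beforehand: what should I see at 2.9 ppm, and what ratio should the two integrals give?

A chain of 100 units has 100 backbone methine protons and two protons in the sulphur-bonded end methylene, so the true ratio is 0.02. That small signal should be broadened by attachment to an atactic chain, and it lies near the foot of the ring N-methylene band at about 3.2 ppm, which represents 200 protons.

Dimethylformamide matters most among the other materials, because its methyl singlets fall at about 2.85 and 3.01 ppm in deuterium oxide. For a 14 kDa chain, just 0.5% residual solvent by mass is one molecule per chain, adding six protons to the expected two. Roughly 0.02% gives a 10% error if both singlets are included. Repeated large water changes can get below this, but two days of dialysis alone does not ensure it, and freeze-drying removes this high-boiling solvent poorly from a glassy polymer. All three batches could share the bias.

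Free mercaptopropionic acid and its disulphide also resonate nearby, but they were present in far smaller amounts and should dialyse away. Initiator fragments and glycerol from the tubing resonate elsewhere. Deuterium oxide exchanges away the acid proton but leaves the methylene intact. Warm water collapses this polymer above roughly 32 °C, so dialysis and acquisition should be kept cooler.

The end group should therefore give a faint, broad feature at 1:50 against the methine, but the raw integral is likely to read higher, with sharp solvent lines on top. At 0.5% solvent it would be about 1:20 with one singlet included, or 1:12 with both, falsely suggesting short chains. A peak at 2.9 ppm alone does not prove carboxyl termination. The formyl signal near 7.9 ppm should be checked, with three times its integral subtracted per included singlet, or the sample redialysed until it disappears. Diffusion-edited NMR can confirm attachment, and titration can supply the acid content for coupling.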